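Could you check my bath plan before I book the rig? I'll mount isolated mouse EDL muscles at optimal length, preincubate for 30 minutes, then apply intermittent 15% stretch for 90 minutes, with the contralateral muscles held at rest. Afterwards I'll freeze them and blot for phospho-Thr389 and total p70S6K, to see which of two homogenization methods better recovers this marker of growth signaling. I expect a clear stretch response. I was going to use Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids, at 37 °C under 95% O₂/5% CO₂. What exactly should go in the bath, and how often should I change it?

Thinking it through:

Isolated muscle incubation relies on a tissue thin enough to live by diffusion, and mouse EDL is one of the muscles it suits best. Oxygen is my first concern, because the core can become hypoxic at 37 °C. But these muscles are stretched passively, without repeated tetanic contractions, and two hours under continuous 95% oxygen is a modest demand for an EDL of around 10 mg. Cooling would ease that demand while also slowing the signaling I want.

Next I wonder whether the bath supports Thr389 phosphorylation. Amino acid starvation would suppress mTORC1, but the MEM mixture supplies leucine and arginine. It lacks glutamine, which the muscle contains and can make, so I doubt that matters over this period. Stretch activates this pathway without insulin or serum, and adding either would raise the resting signal. The high glucose is shared by both muscles and the exposure is brief.

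Could the stretch itself be unsuitable? An intermittent 15% stretch for 90 minutes should be ample, and the contralateral muscle controls for dissection and incubation. Since the goal is comparing extraction methods, I need a dependable phosphorylated signal, and I see nothing here likely to remove it.

I would go ahead as planned, and I am fairly confident of a clear response. The bath should be standard Krebs-Henseleit, containing 118 mM NaCl, 4.7 mM KCl, 2.5 mM CaCl₂, 1.2 mM KH₂PO₄, 1.2 mM MgSO₄ and 25 mM NaHCO₃, plus your 25 mM glucose and 1× MEM amino acids. Gas it continuously with 95% O₂/5% CO₂ at 37 °C, with pH near 7.4 once everything is added and equilibrated. Replace it with warmed, pregassed solution at the end of preincubation and every 30 minutes thereafter, on the same schedule for both muscles, then freeze them promptly.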